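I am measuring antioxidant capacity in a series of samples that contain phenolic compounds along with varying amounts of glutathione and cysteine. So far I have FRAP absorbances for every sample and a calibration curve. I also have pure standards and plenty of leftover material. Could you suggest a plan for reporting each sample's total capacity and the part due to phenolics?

Plan to remeasure, because your FRAP values may be far too high. Glutathione and cysteine are thiols, which can give little signal alone while greatly amplifying that of a phenol. At two moles of thiol per mole of phenol, expect roughly double the summed response, and nearly fivefold for some pairs. Subtracting a thiol blank misses this, and assuming one or two recycled electrons per thiol tends to underestimate it. Your phenol-poor samples face the largest relative errors.

1. Measure the bias. Assay a representative phenol, a thiol and their mixtures at thiol:phenol ratios of 1:1, 2:1 and 4:1, keeping each final concentration the same alone and mixed. The percentage deviation is 100 × (mixture − sum)/sum.

2. Obtain totals by CUPRAC, which is typically additive within about 5%. To 2 mL of diluted sample, add 1 mL each of 10 mM copper(II) chloride, 7.5 mM ethanolic neocuproine and 1 M ammonium acetate. Wait 30 minutes and read at 450 nm. ABTS is a poorer substitute, since it can deviate by a third either way.

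3. Obtain the phenolic part from a second aliquot, adding mercury(II) acetate before the reagent. Per mole of thiol, use about 2.5 moles for FRAP, 5 for CUPRAC or 10 for ABTS. This removes both the thiol signal and the interaction. Mercury is highly toxic and requires hazardous-waste disposal.

4. Where thiol content is unknown, try several doses and choose the plateau where the solution remains clear. FRAP reads high below one equivalent through incomplete masking, and above 2.5 through turbidity.

5. Verify that mercury does not shift the blank and that a masked standard mixture comes within about 10% of the phenol alone.

If proteins are present, do not rely on mercury. Use CUPRAC with pH 7 urea buffer replacing ammonium acetate. These expectations rest on a few pure compounds, so repeat the checks in your own matrix, and do not report the excess as biological synergy.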